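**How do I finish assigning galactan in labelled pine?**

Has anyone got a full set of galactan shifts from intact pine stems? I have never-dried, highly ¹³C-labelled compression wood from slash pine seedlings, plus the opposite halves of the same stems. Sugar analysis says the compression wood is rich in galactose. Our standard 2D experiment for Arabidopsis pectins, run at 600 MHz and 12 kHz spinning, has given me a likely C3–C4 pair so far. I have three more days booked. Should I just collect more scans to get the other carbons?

**Best answer**

If your standard experiment is fast-recycle direct-polarisation INADEQUATE, more scans probably won't finish the job. It suits mobile primary-wall galactan. In compression wood the polymer is much less mobile and more disordered, never dried or not, so its lines are wide and buried under cellulose. Extra water is unlikely to sharpen them.

Spend the booking on cross-polarisation proton-driven spin diffusion (CP-PDSD) with **30 ms mixing**, a 1 ms ramped contact and a 2 s delay. Short mixing mostly links carbons in the same residue. Run and process your opposite wood in exactly the same way.

Slice both spectra at **78.5 ppm** (C4 of 4-linked galactose) and **69.5 ppm** (terminal C4). For each, take **compression − k × opposite**, starting with k set to match cellulose at 89 ppm. Try several values and ignore peaks that move.

Check that a whole galactose pattern remains. The backbone should have C1 near 105, C2, C3 and C5 at 72–76, and C6 near 62 ppm. Broad peaks are fine. Don't integrate them for content, because your reference has some galactan too and differs in other polymers.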